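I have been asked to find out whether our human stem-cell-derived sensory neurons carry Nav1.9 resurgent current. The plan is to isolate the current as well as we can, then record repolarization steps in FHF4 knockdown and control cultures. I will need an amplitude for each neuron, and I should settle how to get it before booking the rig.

First I'll inspect full one-second repolarizations in both cultures for sustained current. In HEK293 cells, Nav1.9 produces it even without FHFs, so the post-tail maximum can falsely indicate resurgence. That isn't established for my neurons, and finding late current won't identify its cause.

If either culture shows it, I'll measure any early hump, provisionally from 4 ms until before the slow rise, relative to peak transient current. I'll list the current after 990 ms separately, without subtracting it. If everything returns to baseline and stays there, I'll take the ordinary peak after the tail.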